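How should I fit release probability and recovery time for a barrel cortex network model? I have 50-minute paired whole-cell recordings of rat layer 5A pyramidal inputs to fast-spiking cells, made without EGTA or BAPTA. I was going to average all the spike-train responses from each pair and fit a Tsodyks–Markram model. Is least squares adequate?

Yes, but first split the sweeps by time since pyramidal break-in. Even without chelators, presynaptic dialysis apparently increases release here: EPSPs roughly double over 20–30 minutes as failures and paired-pulse ratio drop. Pooling would make your simulated synapses too strong and too depressing.

Fit the first ten minutes and the plateau separately, treating early parameters as probably more physiological. Don't extend this correction to layer 2/3, which remains steady. The presynaptic attribution rests on few recordings, so check it by exchanging each partner separately after 45 minutes. Only a new pyramidal cell should restart growth.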